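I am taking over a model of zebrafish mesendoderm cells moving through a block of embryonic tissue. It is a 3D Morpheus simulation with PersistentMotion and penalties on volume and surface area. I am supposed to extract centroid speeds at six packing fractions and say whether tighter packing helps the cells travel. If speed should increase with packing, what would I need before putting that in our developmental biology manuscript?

In 2D, PersistentMotion's rise in speed with density becomes a fall when cells must stay connected. That is not established in 3D, so I will run my loosest and tightest packings with and without ConnectivityConstraint, even if the cells look intact.

If the trend is unaffected, I will use the original series. If it is sensitive, I will redo all six packings with only the constraint added, confirming that single cells still migrate. A surviving speed-up then goes into the manuscript as a finding, and a lost one as dependent on that setting.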